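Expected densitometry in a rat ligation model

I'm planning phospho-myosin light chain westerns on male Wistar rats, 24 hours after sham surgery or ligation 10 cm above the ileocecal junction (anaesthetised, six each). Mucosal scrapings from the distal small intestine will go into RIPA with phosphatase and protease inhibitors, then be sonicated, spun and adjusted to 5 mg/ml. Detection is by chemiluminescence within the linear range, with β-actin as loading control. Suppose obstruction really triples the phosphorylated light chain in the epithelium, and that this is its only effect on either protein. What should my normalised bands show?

The normalised band measures all the phosphorylated light chain in a scraping relative to all its β-actin. Dividing ligated by sham cancels antibody affinity and exposure, but it does not cancel an unchanging contribution from other cells. Villus smooth muscle, muscularis mucosae and vessels all contain the light chain, so their share needs sizing up.

If the epithelium supplies a fraction f of the sham phospho-signal, tripling that part gives an observed change of 1 + 2f. A share of 90% gives 2.8-fold, 75% gives 2.5-fold, and other cells would have to supply half the signal to bring it down to twofold. Muscle is rich in myosin and contributes more than its mass suggests. However, a light scraping is predominantly epithelium, which has substantial myosin of its own in the perijunctional ring, and the main muscle coats stay behind. Modest dilution is therefore likelier than a hidden effect.

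The other concern is that distended, oedematous bowel may scrape differently from sham bowel. Extra plasma protein would dilute both bands together at 5 mg/ml, so actin normalisation corrects for it. Deeper scraping would not cancel, but it should be minor if the pressure is light and the muscle sheet remains intact. A smooth muscle marker such as desmin would reveal any large imbalance. Since actin is unchanged by assumption and detection is linear, neither adds further distortion.

The normalised bands should show close to a threefold increase, probably a little under. With sham set to 1, a rough expectation for ligated rats is 2.5 to 3, at about 20 kDa, with similar β-actin bands in both groups. The plan is suitable as it stands, with scrapings taken from the obstructed segment just upstream of the ligature and from the matching position in shams.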